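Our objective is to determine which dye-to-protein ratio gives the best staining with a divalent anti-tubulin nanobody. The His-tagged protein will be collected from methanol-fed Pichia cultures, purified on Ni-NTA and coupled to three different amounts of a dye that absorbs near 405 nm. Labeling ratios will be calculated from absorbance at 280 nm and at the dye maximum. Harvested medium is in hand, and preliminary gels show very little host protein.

The calculation assigns all absorbance near 405 nm to dye. However, Pichia products can retain a yellow pigment absorbing in that region despite looking pure on gels, which would inflate the apparent dye content. The unlabeled protein must therefore be qualified first.

1. Two pilot portions will be dialyzed against PBS and loaded separately. Column solutions will contain 20 mM Tris and 150 mM NaCl at pH 8.0.
2. After 20 column volumes of 20 mM imidazole, one portion will receive 20 volumes of 1% lauryldimethylamine N-oxide (LDAO). High salt and Triton X-100 cannot replace it, as neither dislodges the pigment.
3. Both will receive 30 detergent-free volumes, followed by 300 mM imidazole for elution.
4. Concentration-matched spectra, referenced to elution buffer, will decide the route. We require undetectable absorbance at 350–500 nm and will use LDAO only if needed.

Because evidence for the treatment is slim, we will verify tubulin binding, look for protein in the wash and assay detergent carryover. Accepted material will be exchanged into coupling buffer, labeled and ranked by staining contrast.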